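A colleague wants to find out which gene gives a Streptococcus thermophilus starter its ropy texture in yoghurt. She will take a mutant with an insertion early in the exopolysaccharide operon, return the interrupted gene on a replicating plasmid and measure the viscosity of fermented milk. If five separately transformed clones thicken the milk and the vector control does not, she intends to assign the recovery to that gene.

Immunoblot the complemented cultures themselves for downstream proteins, beside equal loads of wild type, mutant and vector control. A one-gene plasmid can restore a protein that the insertion silenced further along. That is known for Cel48F in one Clostridium cellulolyticum cipC mutant, and needs checking in this starter. Five matching clones offer no protection, since in practice all can be affected.

If sensitive blots show the relevant proteins staying absent, she can credit her gene. If any returns, she should first seek separate support, such as normal ropiness with an equally polar allele that keeps the gene working.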